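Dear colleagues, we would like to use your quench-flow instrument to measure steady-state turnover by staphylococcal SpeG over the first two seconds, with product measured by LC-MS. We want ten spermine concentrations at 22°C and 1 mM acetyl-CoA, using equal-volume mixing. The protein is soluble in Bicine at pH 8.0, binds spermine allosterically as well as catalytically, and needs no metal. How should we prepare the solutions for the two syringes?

Thank you for the details. The loading needs some thought, because one of your substrates is an effector too. Binding can be fast while the reorganisation that follows it is slow, and a rapid mixer will then mostly measure whichever form of the protein was waiting in the syringe.

In plate assays, SpeG that begins without polyamine can show roughly a thousandth of the primed efficiency, along with sigmoidal spermine dependence. Changes in a loop and in subunit association probably contribute, though other conditions may too. We can only suspect the same on our instrument, but two seconds leaves even less time to adjust. With enzyme alone on one side, you could mistake its unprimed rate for its full capacity.

Please put enzyme and spermine together in one syringe, and 2 mM acetyl-CoA in the other. Spermine should accompany the protein on the way there as well, at 4 mM in a 100 µg/mL stock and 0.4 mM in a 40× intermediate. Dilute the latter twentyfold into ten solutions at double the desired spermine concentrations, and include the resulting 10 µM in each final value. Bring some polyamine-free enzyme so that we can compare the two loadings under identical conditions. We will lengthen the pre-incubation until rates stop changing, then use that interval for the full series.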